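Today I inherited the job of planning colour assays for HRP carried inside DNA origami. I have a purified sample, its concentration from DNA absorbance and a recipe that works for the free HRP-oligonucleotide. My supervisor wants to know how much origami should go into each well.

I am tempted to copy the recipe's molarity, but counting DNA tells me neither occupancy nor activity. Open tubes at pH 5 can be around five times weaker with oPD, and weaker again with TMB. Yet well-loaded closed cages can boost turnover about tenfold with ABTS at pH 7.5. Labs disagree, and the reason is untested, so I must check.

I will titrate the origami beside free conjugate in our buffer and substrate, take blank-corrected initial rates per mole, and divide origami by free to get r. The recipe's concentration divided by r is my answer.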